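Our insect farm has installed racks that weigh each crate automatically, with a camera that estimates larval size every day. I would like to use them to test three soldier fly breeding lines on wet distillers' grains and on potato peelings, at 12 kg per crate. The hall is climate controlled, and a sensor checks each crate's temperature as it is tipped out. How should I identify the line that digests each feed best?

First give every crate a core probe that records from loading onward. One feed may heat early and another late, leaving them alike at tipping despite being tens of degrees apart before. Your apparent best digester could simply tolerate heat best.

Lay each temperature trace over the daily sizes and see whether the lines separate during or after hot spells. Where traces differ, withhold claims about digestion until you have compared cooled and uncooled crates. If you only want the highest yield in these racks, the heating counts as part of the result.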